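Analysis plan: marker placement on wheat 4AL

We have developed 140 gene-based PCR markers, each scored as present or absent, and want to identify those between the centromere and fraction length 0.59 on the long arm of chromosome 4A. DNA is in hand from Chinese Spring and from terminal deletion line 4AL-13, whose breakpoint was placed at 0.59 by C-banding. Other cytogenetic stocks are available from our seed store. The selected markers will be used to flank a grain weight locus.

A marker will be called proximal only if it is present in both 4AL-13 and the lines with more distal breakpoints. Although described as a terminal deletion, 4AL-13 can carry a subtelomeric fragment invisible by banding, so using it alone would make some distal markers look proximal. Replicate extractions would repeat this error, and one distal control marker would usually miss it.

1. We will confirm each marker's arm with euploid, nullisomic-tetrasomic and ditelosomic controls.

2. We will score 4AL-13 beside at least two independent, less deleted lines, including one broken just beyond 0.59. Candidate flanking markers will go on the whole series. A larger deletion is no substitute, since absence there merely mimics a position between the two breakpoints.

3. We will check for nesting, meaning that anything retained by a large deletion is retained by every smaller one. Markers positive in 4AL-13 and all less deleted lines will be called proximal. Those negative in 4AL-13, with a consistent series, will be called distal.

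4. Markers positive in 4AL-13 but negative in less deleted lines will be placed using the other lines. Isolated exceptions will be retested. Many markers sharing an exception will be treated as evidence of a rearrangement and given their own bin.

5. We will derive each line's content from the full score table and reorder the lines to minimize nesting violations. Published fraction lengths will be provisional, because close breakpoints may swap and equal values may conceal different contents.

6. Before choosing flanking markers, we will check placements against the genome assembly or a genetic map. Any supposedly proximal marker matching 7AS and 7DS will be reviewed, since distal 4AL carries a segment from 7BS.

No general error rate is established, so we will judge our stocks by their own patterns. A fragment carrying none of our markers would remain undetected.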